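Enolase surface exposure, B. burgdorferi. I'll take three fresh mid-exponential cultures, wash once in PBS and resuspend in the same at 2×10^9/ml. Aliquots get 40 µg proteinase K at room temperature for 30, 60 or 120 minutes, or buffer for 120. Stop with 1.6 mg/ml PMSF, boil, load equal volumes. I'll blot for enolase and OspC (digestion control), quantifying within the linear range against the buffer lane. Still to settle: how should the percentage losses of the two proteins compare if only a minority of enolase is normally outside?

I'm blotting whole suspensions, so each percentage loss should reflect the share of that protein the protease can reach. OspC is largely on the surface, whereas most enolase would be cytoplasmic.

My first concern is that the fragile outer membrane might give way during washing or two hours in PBS. But that would expose the periplasm, leaving cytoplasmic enolase behind another membrane. To turn a true 10% loss into 50%, nearly half the cells would need both membranes breached. That is unlikely for fresh cultures washed once and held at room temperature. Reprobing for periplasmic FlaB would be a useful check before I attributed a small loss to surface exposure.

Could proteinase K survive the stop and attack internal proteins as the cells lyse on heating? It digests unfolded proteins readily, but 1.6 mg/ml PMSF is about 9 mM, which is ample if freshly added and mixed for a few minutes before boiling. Its solvent arrives only as digestion is being stopped.

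The wash might also remove loosely attached enolase. That would shrink an already small loss without changing the comparison.

I therefore expect a much larger percentage loss of OspC than of enolase. OspC should be mostly or almost entirely gone by 120 minutes, while enolase should fall only slightly and level off. If, for illustration, 10% is outside, roughly 90% of the band should remain. That could look indistinguishable from the buffer lane, so an apparently unchanged band would still fit a small surface pool.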